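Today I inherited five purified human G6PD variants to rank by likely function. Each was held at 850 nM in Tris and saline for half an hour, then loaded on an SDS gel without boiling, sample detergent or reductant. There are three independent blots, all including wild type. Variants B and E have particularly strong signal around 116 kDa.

These bands show what survives electrophoresis. Functional G6PD falls to roughly 70% monomer, whereas defective structural NADP+ binding can leave a persistent, slower, poorly active dimer. B and E could therefore be my worst variants. I will measure the top, middle and bottom dimer bands and the monomer separately, subtract background, and express each as a share of their sum. More top dimer with less monomer than wild type counts as a defect. Findings elsewhere vary, so I will check my provisional ranking against activity and size exclusion.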